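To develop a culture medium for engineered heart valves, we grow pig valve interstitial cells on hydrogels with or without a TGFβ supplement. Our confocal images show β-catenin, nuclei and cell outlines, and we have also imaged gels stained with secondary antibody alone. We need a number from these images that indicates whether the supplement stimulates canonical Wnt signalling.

Divide each cell's nuclear mean, N, by its cytoplasmic mean, C, after subtracting their respective secondary-only backgrounds.

Suppose the supplement multiplies β-catenin everywhere by g. Nuclear brightness becomes gN, suggesting activation, yet **gN/gC = N/C**. Only preferential nuclear gain, expected after APC knockdown, increases the quotient. In fibroblasts, TGFβ can boost even nuclear and "active" β-catenin while the quotient dips and Wnt transcription fails to rise. Therefore, look for increases in both N and N/C over unsupplemented cultures.

Laboratories disagree about TGFβ's effect, so test your valve cells with a serum-matched TOP/FOP reporter.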